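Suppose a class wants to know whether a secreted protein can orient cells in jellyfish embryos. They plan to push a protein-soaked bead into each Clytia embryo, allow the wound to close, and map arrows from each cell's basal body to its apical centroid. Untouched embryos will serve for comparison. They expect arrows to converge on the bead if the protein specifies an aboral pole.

**1. Would convergence establish that the protein is responsible?**

No. In Wnt3-depleted Clytia with a local Wnt3 source, a poorly integrated cell graft can protrude and become an aboral pole without any candidate knockdown. Beads are a different manipulation, but that effect is a reason to check any bump they raise. Untouched embryos cannot reveal what implantation does.

**2. What should the class do before measuring arrows?**

They should implant matched beads lacking only the protein. They should then take cortical actin z-stacks of uncompressed embryos, compare side views with untouched epithelium, and report protrusions, rosettes and elongated border cells per treatment. Excluding protruding sites is the first fix to try.

**3. Which embryos should support the conclusion?**

They should use those with flush sites far from the Wnt source. In the graft system, Strabismus or Flamingo knockdown reverses only aboral neighbours, and fails to do so near the source, so nearby beads might also give misleading negatives. The class should credit the protein only if flush, distant protein beads turn cells and equivalent blank beads do not.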